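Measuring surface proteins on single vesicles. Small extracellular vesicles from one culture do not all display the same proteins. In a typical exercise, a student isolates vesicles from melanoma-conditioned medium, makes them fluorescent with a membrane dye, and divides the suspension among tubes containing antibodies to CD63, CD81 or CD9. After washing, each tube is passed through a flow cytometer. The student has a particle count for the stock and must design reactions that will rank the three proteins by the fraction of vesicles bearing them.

The ranking can depend on how much liquid is in the tube. For 10^7 vesicles at an unchanged antibody concentration, the CD63-positive fraction may be roughly fourfold lower in 25 µL than in 100 µL, with no such loss for CD81 or CD9. One shared small reaction can thus make CD63 seem scarce. Neither a theoretical surplus of antibody nor a lack of response to doubling it excludes this error.

Each antibody requires its own test of three variables. Span 2.5–20 µg/mL antibody, 2.5 × 10^6 to 10^7 vesicles, and volumes of 25 and 100 µL in combination. Stain for 45 minutes at room temperature, mixed and shielded from light, then filter away free antibody at 300 kDa. Score the fraction above a concentration-matched isotype, since intensity can miss the change. The working condition is the most economical one that additional antibody, additional volume and fewer vesicles cannot improve.

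For CD63, 10 µg/mL in 100 µL is a reasonable first guess, though it may not label every positive vesicle. Support for these values is limited, so retest whenever the clone, conjugate, dye or vesicle source changes.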